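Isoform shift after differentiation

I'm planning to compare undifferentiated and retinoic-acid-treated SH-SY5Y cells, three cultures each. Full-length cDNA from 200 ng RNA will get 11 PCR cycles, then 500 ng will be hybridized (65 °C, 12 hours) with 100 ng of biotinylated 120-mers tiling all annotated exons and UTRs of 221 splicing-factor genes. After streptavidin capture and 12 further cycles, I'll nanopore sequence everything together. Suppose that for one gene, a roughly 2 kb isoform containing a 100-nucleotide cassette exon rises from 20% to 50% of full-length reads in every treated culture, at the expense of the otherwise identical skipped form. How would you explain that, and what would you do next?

I'll follow the two molecules from the cell onwards. Each is spliced, then either persists or is degraded. That matters for splicing-factor genes, which often use cassette exons to trigger nonsense-mediated decay. A 100-nucleotide exon would shift the frame if it lies within coding sequence, so altered decay could change the ratio as well as altered splicing.

Next come reverse transcription and 23 PCR cycles in total. Truncated copies drop out and shorter products are slightly favoured, but these forms share their ends and differ in length by only about 5%. Any bias should be small and similar in both groups.

At capture, could the included form gain from its extra probe? It has perhaps one more on top of roughly sixteen shared ones, and either form should already be pulled down efficiently. Going from 20% to 50% is a fourfold change in the inclusion-to-skipping ratio, and a constant capture preference cancels from that comparison. I see no reason for a fourfold treatment-specific preference. Finally, both forms are sequenced together, and a 100-nucleotide difference is easy to resolve in nanopore reads.

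I would interpret this as a real retinoic-acid-associated isoform shift, most likely increased exon inclusion during differentiation. Next I would confirm it on the original, uncaptured RNA by RT-PCR with flanking primers or junction-specific qPCR, and check the reading frame. If either form is a predicted decay target, I would inhibit that pathway in both conditions to separate splicing from stability, then examine the protein.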